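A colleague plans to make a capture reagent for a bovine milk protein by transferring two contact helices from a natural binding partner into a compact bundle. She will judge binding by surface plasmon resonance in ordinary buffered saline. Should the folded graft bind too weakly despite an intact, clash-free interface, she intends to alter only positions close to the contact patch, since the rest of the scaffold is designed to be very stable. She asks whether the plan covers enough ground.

Extend the plan to several single-disulfide variants distributed over the whole bundle, including one that ties together the far ends of the two motif-bearing helices using only scaffold positions. Choose among them by binding.

Staying near the contact patch assumes that remote changes to a stable protein are neutral. They need not be. A distant disulfide can lift apparent affinity more than tenfold and surpass bonds in or beside the motif, even where the starting protein melts at about 70°C. The evidence covers one far-end pair in a designed three-helix bundle. Whether the same position wins for a milk-protein binder has to be measured.

She should pick pairs whose spacing suits a disulfide and leave every target contact alone. Each construct should get just one pair, which limits mispairing and makes the sites comparable. She should then purify the monomer of each and verify it by non-reducing SDS-PAGE. Linked dimers could in principle bridge two immobilized targets and flatter the result, although this is an unlikely explanation for such a rescue.

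Next comes a concentration series for every variant and the unmodified graft, with the natural partner as a positive control. Failure of that control means the assay must be fixed before anything is ranked. No variant should be excused from measurement because its bond was meant only to improve shelf life. Melting curves cannot substitute, as a bundle can stay helical at 90°C and still not bind.

If the whole set is no better than the parent, she should establish that the bonds actually formed, then try other sites or redesign. If one is better, she should confirm its affinity in solution before quoting it, and rerank in solution if the improvement is lost. The tightest confirmed binder should become the capture reagent, wherever its disulfide lies.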